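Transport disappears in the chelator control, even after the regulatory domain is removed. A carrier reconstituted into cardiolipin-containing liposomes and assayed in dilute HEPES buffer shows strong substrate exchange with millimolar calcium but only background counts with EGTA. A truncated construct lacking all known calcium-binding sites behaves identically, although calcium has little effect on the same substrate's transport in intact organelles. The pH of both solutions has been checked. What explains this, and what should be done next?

Most likely, calcium is acting on the liposomes rather than regulating the carrier. Cardiolipin makes the membrane strongly negative, and in dilute HEPES calcium may be the only effective counter-charge for its headgroups. Organelles are normally assayed with plenty of salt or magnesium, which would explain why they do not need it. Reconstitute with 5 mM EGTA and about 3 mM MgCl₂, then keep about 1.5 mM free magnesium in every buffer, including gel filtration and washes.

The exact mechanism is less certain, and there are three versions worth separating.

1. The vesicles are destabilised and leak, or are poorly recovered, without divalent cations. Losing internal substrate abolishes exchange, and small vesicles can pass through filters that retain calcium-aggregated ones. Besides including magnesium, balance the osmolarity, or switch to gel filtration if filter recovery is the problem.
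2. Unscreened surface charge suppresses exchange, particularly if the substrate is anionic and is repelled from the membrane. Magnesium should restore activity in EGTA, and 50 mM KCl may too. Try both, since salt can also compete with substrate binding.
3. The calcium signal is label bound to or trapped in aggregates. It would then persist in protein-free liposomes or with a carrier inhibitor. Lower the calcium and improve the separation step.

Alongside the magnesium preparation, split one of your usual batches five ways: no addition, EGTA, calcium, EGTA plus magnesium, and EGTA plus KCl. Run protein-free and inhibitor controls, and include vesicles without internal substrate to confirm true exchange. In parallel, follow a trapped impermeant marker and a trace of fluorescent lipid through the separation. Losing only the marker means leakage, whereas losing both means poor recovery. If the no-addition sample is active, EGTA is either removing useful trace cations or inhibiting directly, and magnesium rescue favours the former.

Titrate magnesium until uptake by the truncated construct plateaus without calcium, then compare both constructs from zero to 1 mM free calcium at that free magnesium, normalising initial rates to incorporated protein. Only a response confined to the full-length carrier would support regulation through the domain. If nothing substitutes for calcium, vary the cardiolipin content before proposing a new site, because a requirement that tracks anionic lipid still points to the membrane.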